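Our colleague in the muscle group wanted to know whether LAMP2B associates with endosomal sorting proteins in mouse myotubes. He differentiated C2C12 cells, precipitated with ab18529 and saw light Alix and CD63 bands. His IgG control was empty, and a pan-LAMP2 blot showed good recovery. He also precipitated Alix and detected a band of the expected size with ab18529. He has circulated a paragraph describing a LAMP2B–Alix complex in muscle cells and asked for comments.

The paragraph names an isoform that these experiments have not identified. In human material, ab18529 can bring down substantial LAMP2A, whose associated proteins include Alix and CD63. A share of LAMP2A on his beads could produce both light bands.

His controls would all look the same in that event. IgG does not capture LAMP2A, the pan-LAMP2 antibody sees co-migrating isoforms as one smear, and the reciprocal experiment relies on ab18529 again. The cross-reactivity evidence is qualitative and confined to one human line, so its extent in mouse cells needs checking. The following steps are reasoned precautions rather than a validated protocol.

1. He should lyse myotubes in 0.5% NP-40 and precipitate equal portions with anti-LAMP2A ab18528, ab18529, a mouse-reactive pan-LAMP2 antibody and matched IgG, using 0.15% NP-40 for washes.
2. He should probe all four eluates for both isoforms, Alix and CD63. The result that matters most is whether LAMP2A appears in the ab18529 lane, which would make that pulldown a mixture.
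3. He should compare the Alix-to-LAMP2A ratio between the two isoform pulldowns, using unsaturated bands on shared blots. Comparable ratios point toward LAMP2A as the carrier, although displacement of partners by tail antibodies makes this approximate.
4. If the capture is mixed, he should repeat it in myotubes lacking exon 9A, after verifying that their lysate retains LAMP2B, Alix and CD63. An alternative is tagged LAMP2B at near-endogenous levels with its tail left free.
5. He should claim the complex only if Alix recovery survives removal of LAMP2A and fails after removal of LAMP2B. The LAMP2B-null cells offer another check, since any LAMP2A that ab18529 recovers from them reflects true cross-reaction and cannot come from association with LAMP2B.

Should he find LAMP2A and need to write before the knockouts exist, he can say that Alix "co-precipitated with an anti-LAMP2B antibody that also recovers LAMP2A." Whether LAMP2B itself binds would remain open.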